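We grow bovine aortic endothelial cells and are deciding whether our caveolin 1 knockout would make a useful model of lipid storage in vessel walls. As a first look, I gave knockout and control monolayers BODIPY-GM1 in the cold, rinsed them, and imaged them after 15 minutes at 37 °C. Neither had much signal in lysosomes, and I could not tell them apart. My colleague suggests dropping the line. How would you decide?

Before discarding the line, expose both genotypes to 5 µM albumin-complexed BODIPY-GM1 throughout 3 hours at 37 °C, then wash, allow 1 probe-free hour, and compare lysosomal signal. Caveolae internalize slowly, so their absence can go unnoticed until cells have faced surplus lipid for hours. Include 15-minute dishes, which should remain indistinguishable. This schedule comes from mouse fibroblasts, and reports from other groups are mixed. Check it in your endothelial cells by varying concentration and loading time separately to find whether, and where, the genotypes diverge.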